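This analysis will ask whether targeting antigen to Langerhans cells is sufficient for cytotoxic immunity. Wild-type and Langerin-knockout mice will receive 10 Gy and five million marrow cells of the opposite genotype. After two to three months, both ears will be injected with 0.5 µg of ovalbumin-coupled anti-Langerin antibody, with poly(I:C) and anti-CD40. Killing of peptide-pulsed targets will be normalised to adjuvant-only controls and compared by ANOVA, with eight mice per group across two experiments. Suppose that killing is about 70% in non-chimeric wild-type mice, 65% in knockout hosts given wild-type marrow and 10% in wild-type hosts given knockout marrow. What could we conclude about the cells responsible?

Let's draw who can capture the antibody. Langerhans cells survive irradiation and remain host-derived, whereas other Langerin-positive dendritic cells are largely replaced. Wild-type hosts given knockout marrow therefore have targeting essentially confined to Langerhans cells, and the reverse chimeras have it confined to marrow-derived cells.

Our readout is loss of peptide-pulsed targets, which reports cytotoxic T cells regardless of who primed them. Could untargeted ovalbumin uptake, with these strong adjuvants, produce the 65%? That route exists in both chimeras, so the 10% group puts a low ceiling on it. If Langerhans cells contributed nothing, we would expect just such a small residue from untargeted uptake or surviving host dermal cells.

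Could irradiation be hiding a response? It would have to cripple one chimera while sparing the other, although both received the same dose and one performs almost normally. Substantial replacement of Langerhans cells could do that, but is unlikely without marked skin inflammation or graft-versus-host disease. Langerin staining of epidermal sheets would confirm their persistence.

We can conclude that targeting Langerhans cells alone is insufficient for substantial cytotoxic immunity under this regimen, and that targeting them is unnecessary. Targeting radiosensitive, marrow-derived Langerin-positive cells gives nearly the full response. These are most likely dermal cDC1s, although lymph-node-resident cells reached by draining antibody could contribute. We shouldn't credit the 10% to Langerhans cells, nor claim that they play no supporting role, since the knockout removes their receptor and leaves the cells present.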